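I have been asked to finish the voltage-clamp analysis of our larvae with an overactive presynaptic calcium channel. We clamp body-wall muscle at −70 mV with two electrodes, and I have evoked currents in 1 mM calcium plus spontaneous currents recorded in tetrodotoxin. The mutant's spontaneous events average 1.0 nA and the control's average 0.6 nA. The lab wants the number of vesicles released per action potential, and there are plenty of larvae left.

My instinct is to divide evoked by spontaneous current, but that treats each mini as one vesicle. Clamping removes nonlinear summation, yet it cannot separate vesicles that fuse together. At hyperexcitable terminals, minis can stay inflated even after tetrodotoxin removes the giant events, so I could undercount by around 40%.

I need the unit from evoked release. Leaving out tetrodotoxin, I will lower calcium from 0.14 mM, separately for each genotype, until about 80% of stimuli fail. Roughly nine in ten successes should then be single vesicles. I will stimulate well above threshold and collect about 100 responses at the expected latency. The center of the first histogram peak above the failures is q. Quantal content is then the mean current in 1 mM calcium divided by q, at the same holding potential.

The evidence for multivesicular minis is indirect, so I will lower calcium again and confirm that the peak stays put. If it remains above the control value, the mutant may really have larger quanta.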